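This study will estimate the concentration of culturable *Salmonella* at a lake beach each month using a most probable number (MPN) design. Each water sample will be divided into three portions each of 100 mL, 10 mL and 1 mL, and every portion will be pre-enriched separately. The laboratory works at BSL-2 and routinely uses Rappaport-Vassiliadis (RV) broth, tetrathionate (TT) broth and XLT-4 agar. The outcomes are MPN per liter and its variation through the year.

The estimate depends on scoring each portion correctly. RV and TT can both fail even though the pre-enrichment holds culturable *Salmonella*, and each such miss lowers the MPN. Because failures can cluster over months, they can also create a false seasonal low. Every portion will therefore have a route that bypasses the broths.

1. Portions will be pre-enriched in buffered peptone water, at single final strength with 40 mg/L novobiocin, shaking at 42°C for 20–24 hours.
2. Each pre-enrichment will be streaked directly onto XLT-4 as soon as that incubation ends.
3. At the same time, 1 mL will go into 10 mL TT at 37°C and 0.1 mL into 10 mL RV at 42°C. After 20–24 hours, each broth will be streaked onto its own XLT-4 plate.
4. Plates will be held at 37°C and read at 24 and 48 hours. Up to three suspect colonies will be purified and confirmed by PCR.
5. A portion will count as positive if any route gives a confirmed isolate. It will count as not detected only if the direct plate and both broth plates are negative.
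6. The primary MPN will be calculated from these combined scores, using a three-tube table scaled to the volumes tested. A secondary MPN will use the broth scores alone.
7. The monthly missed fraction will equal positive portions missed by both broths divided by all positive portions. It will be left undefined in months without positives.
8. The two MPN series will be plotted together. A dip found only in the broth series will be attributed to recovery.

Routes and temperatures will remain fixed, since a change could masquerade as a trend. Evidence for direct plating is limited, and the gain may differ with this design or with RV at 42°C. We will therefore rely on our measured missed fraction to judge its value and will retain both broths throughout.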